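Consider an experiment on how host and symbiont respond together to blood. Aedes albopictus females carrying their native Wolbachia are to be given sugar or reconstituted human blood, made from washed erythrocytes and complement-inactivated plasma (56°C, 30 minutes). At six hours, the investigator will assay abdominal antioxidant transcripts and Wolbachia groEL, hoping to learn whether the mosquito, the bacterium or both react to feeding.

The preparation of an artificial meal is part of the treatment. Under these conditions, unheated plasma raises Wolbachia transcripts above sugar-fed levels, whereas heated plasma does not. Hundreds of host genes also differ at least twofold between the meals. The proposed design could thus suggest, wrongly, that only the mosquito reacts. Heating might act through complement or through changes in intake or digestion, but the same control is required in either case.

Prepare two portions of a single plasma batch, one held at 56°C for 30 minutes and one unheated. To 500 μL of each, add 500 μL of the same washed erythrocytes. Feed these meals and sugar to females of one cohort, and harvest about four pools of five abdomens per diet at six hours. Quantify the targets against a host reference such as RP49, adding DNA qPCR for any claim about bacterial numbers.

Compare the blood meals directly, since significance against sugar for just one does not establish that they differ. For this question, run all three diets and report host and symbiont responses to each meal separately.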